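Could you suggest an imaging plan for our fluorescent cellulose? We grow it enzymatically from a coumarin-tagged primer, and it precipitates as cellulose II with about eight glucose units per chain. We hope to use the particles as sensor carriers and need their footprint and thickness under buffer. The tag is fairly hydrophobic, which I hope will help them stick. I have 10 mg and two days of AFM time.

Spend your first day comparing mica and graphite with one batch, because your tag and chain length fall outside the slim evidence available. Mica is the starting choice. Related p-nitrophenyl oligomers appear there as rigid sheets, but look soft and round on graphite and track badly. Their heights are similar on both, so an expected thickness cannot choose the support for you.

The evening before, suspend some material in water at 4 mg/mL. Place 60 µL on 1 cm² of each freshly cleaved, untreated surface and air-dry for 16 hours at room temperature. Rinse with deionised water, chase off droplets gently with carbon dioxide, and let a nail polish barrier harden. Image under 220 µL of 50 mM sodium acetate, pH 5.0, tapping softly with a 0.25 N/m, 5 nm probe.

Expect single sheets around 0.5 nm × 8 = 4 nm, plus a little for the tag. Choose the surface giving isolated outlines that survive retrace and rescanning, and keep it throughout. State the support, drying and rehydration alongside your dimensions.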